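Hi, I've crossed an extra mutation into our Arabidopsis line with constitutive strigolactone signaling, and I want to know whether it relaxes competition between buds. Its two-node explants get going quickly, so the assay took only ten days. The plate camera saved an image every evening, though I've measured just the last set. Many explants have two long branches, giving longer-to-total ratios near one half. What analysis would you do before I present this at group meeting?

Measure the earlier images first. In backgrounds like yours, the dominant branch can halt and the inhibited bud then draw level, even within ten days. That produces a low ratio despite strong competition.

Give each explant a plot of upper versus lower bud length, joining the evenings in order. Count diagonal tracks (growing together), tracks along an axis (dominance), and tracks elbowing from an axis toward the diagonal (growing in succession). Compare those frequencies with the parent line's. Claim relaxed competition only if growing together has become more common.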